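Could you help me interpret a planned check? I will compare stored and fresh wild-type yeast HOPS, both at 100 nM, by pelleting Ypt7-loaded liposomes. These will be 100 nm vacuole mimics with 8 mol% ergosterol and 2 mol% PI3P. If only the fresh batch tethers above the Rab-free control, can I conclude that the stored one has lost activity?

A negative result at one customary lipid level is worth a pause, because a level established for one protein may fall below what another needs. That happens with yeast CORVET, which looks inactive on standard vacuole mimics. It requires about 10 mol% PI3P, replacing some PC in the full dilinoleoyl mixture.

Both of your samples, however, are HOPS, which tethers Rab-loaded liposomes of varied composition and has no such requirement. So yes, that outcome would mean that the stored batch is less active than the fresh one. Keep your 2 mol% PI3P, run both batches in triplicate on one liposome preparation, and use the fresh protein if the difference holds.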